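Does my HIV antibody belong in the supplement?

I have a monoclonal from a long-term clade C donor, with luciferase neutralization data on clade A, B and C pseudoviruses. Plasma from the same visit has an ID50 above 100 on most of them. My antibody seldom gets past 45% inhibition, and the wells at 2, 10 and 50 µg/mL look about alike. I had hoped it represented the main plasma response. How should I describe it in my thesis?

Don't demote it yet. Those similar wells indicate a plateau, and IC50 coverage misses antibodies that neutralize only a minority of each virus population.

Switch the whole panel to the concentration giving 20% absolute inhibition. Fit y = T/[1 + (m/c)^h] against concentration c, leaving T free, and solve for y = 20. Count only reproducible, dose-dependent crossings by 50 µg/mL. Trust this cutoff only if an irrelevant antibody scores nothing and weak neutralizers don't turn broad.

Next, look for overlap with plasma-positive viruses and a strongly negative Spearman correlation between IC20 and ID50. Together they suggest shared specificity, though your antibody alone cannot produce those titers.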